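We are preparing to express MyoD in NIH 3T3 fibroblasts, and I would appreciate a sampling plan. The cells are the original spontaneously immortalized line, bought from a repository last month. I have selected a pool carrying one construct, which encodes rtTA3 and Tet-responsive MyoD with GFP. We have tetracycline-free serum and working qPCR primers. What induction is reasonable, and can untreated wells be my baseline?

The usual approach predicts a low baseline and roughly 10- to 100-fold induction from the vector alone, and its weakness is that it overlooks regulators already in the host. That matters when Tet-Off immortalization or earlier engineering has left tTA behind to drive the promoter without doxycycline. Your cells became immortal spontaneously and have received only your construct, so the usual prediction holds.

Plate matched wells with and without doxycycline, and collect RNA at 0, 24 and 48 hours in independent replicates. Photograph GFP before each harvest. For every sample, take transgene Ct minus reference Ct as ΔCt, and report induction as 2^(untreated ΔCt − treated ΔCt) using wells from the same time point. Include doxycycline-treated parental cells as the ordinary drug control.

Expect dim untreated cells and a clear increase within a day or two. Some leak is normal in a selected pool. Provided untreated expression is a small fraction of the treated level, use those wells as your baseline and carry on.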